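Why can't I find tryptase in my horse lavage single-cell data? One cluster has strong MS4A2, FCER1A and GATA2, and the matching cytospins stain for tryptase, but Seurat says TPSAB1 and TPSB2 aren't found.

Most likely tryptase is under RET, an unrelated gene's name that some EquCab3.0 annotations appear to give it. Seurat's "not found" only means the symbol is missing from the assay. Your markers and staining already make a convincing case for mast cells.

Run FeaturePlot(obj, features = c("RET", "MS4A2")) with the default assay set to RNA. If they coincide, align your reference's RET protein with human tryptases, since releases differ. Expect high homology, the catalytic histidine, aspartate and serine, and about 275 residues (true RET has about 1,100). If it matches, label it "tryptase (annotated as RET)" and correct the mapping before orthologue or pathway analysis. This won't distinguish TPSAB1 from TPSB2.

Otherwise, look up the cluster's top ENSECAG or LOC markers, or search Ensembl or NCBI, whichever supplied your reference, for horse tryptase orthologues. Match those IDs against features.tsv.gz.

If the gene is in the features file but missing from the RNA assay, reload with min.cells = 0. If it's absent from the file, check whether the original GTF lacks it or biotype filtering removed it. If it has almost no counts, inspect the locus in IGV. Reads beyond the annotated end suggest a short 3' UTR annotation, while multimapping reads suggest similar tryptase copies being discarded.

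Missing or short gene models need a corrected GTF and a recount, and multimappers can be recovered with STARsolo's EM option. That's only worthwhile if you need tryptase expression itself. Otherwise, label the cluster as mast cells, with KIT and HDC as further support.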